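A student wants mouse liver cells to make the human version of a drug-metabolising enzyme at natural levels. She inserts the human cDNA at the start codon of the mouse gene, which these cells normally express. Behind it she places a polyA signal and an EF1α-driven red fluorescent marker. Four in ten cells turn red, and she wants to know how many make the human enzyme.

**Does red fluorescence answer her question?** No. The marker runs independently, and its promoter may suppress the native one despite the polyA, leaving almost no enzyme. Evidence for this is limited, so she must check.

**What should she measure?** She should stain with a human-specific antibody, subtract background and divide the positive fraction by the red fraction. Only a ratio near one validates the marker.

**What if correctly integrated cells lack enzyme?** She should remove the internal promoter, intervening polyA and cDNA stop codon, link the marker through P2A, and stain again.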